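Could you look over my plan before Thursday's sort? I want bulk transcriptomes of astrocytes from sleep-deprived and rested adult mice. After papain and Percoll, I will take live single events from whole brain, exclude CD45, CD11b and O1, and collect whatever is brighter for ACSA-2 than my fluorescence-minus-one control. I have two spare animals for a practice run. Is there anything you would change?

Yes, narrow your collection to the ACSA-2-high population. Your threshold admits intermediate events, which bring neuronal and endothelial RNA through all those exclusions. Neurons dying during digestion won't protect you, because their fragments can score as live singlets.

Gate high and intermediate events separately, using their distinct forward and side scatter to place the dividing line. With the spare mice, compare high-only, combined and unsorted material by qPCR for Aqp4, Snap25 and Pecam1. The last two should be very low in the high-only tube. Otherwise, tighten the gate. Then apply the same criteria to both groups.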